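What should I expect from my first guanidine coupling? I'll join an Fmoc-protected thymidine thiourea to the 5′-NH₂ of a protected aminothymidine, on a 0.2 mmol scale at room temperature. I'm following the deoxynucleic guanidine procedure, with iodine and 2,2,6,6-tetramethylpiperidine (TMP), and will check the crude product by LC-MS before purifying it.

Your base and your partner are both amines, and two similar reactants can split one intermediate between them. For that to cost much, though, the unwanted one has to keep pace with the wanted one. This happens when the partner is a secondary morpholino NH. Bulky TMP then captures enough carbodiimide to give the major side products, and a large excess of N-ethylmorpholine should replace it.

Your 5′-NH₂ is a primary amine, the very kind for which the TMP procedure works, so that close contest is missing. Expect the Fmoc-protected guanidine as the main product, with a neutral mass of thiourea plus amine minus 33.99 Da. Keep the TMP and follow the procedure unchanged.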